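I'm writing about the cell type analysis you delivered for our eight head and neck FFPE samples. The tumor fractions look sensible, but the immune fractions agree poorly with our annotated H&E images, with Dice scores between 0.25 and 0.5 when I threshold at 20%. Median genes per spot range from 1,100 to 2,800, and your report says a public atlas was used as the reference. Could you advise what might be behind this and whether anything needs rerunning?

The likeliest cause is the comparison at a 20% threshold, so I wouldn't rerun anything until that has been checked. Immune cells contain much less RNA than tumor cells, and a visibly infiltrated spot can have an estimated immune fraction well below 20%. H&E outlines also tend to target dense lymphocytes, whereas the total immune fraction includes scattered myeloid cells, and Dice is harsh on small regions.

The quickest test is to calculate the ROC AUC for each sample, using the unthresholded fractions against your annotations, first for all immune cells and then for T, B and plasma cells together. Values around 0.8 or higher suggest the maps are sound. In that case, try cutoffs from 5 to 20%, choosing on seven samples and scoring the eighth in turn.

The next possibility is the public atlas, which may not match your tumors or the probe chemistry usually used for FFPE. Plot PTPRC, CD3E, MS4A1 and CD68 over the images. If the markers follow your outlines but the fractions don't, the deconvolution should be rerun with a head and neck tumor reference containing malignant, stromal and immune cells, restricted to genes in your assay and with platform correction.

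If markers and fractions agree with each other but not with the outlines, look for an alignment offset. Outlines can also omit whole dense infiltrates, which lowers Dice for a correct map. Before settling on a cutoff, have a second pathologist grade crops of any unmarked hotspots blind, shuffled with annotated and random spots. Grades above the random spots and resembling the annotated ones point to omissions. Correct only the reviewed spots, and report Dice with both sets of labels.

Depth may contribute, although 1,100 to 2,800 median genes is generally workable for broad cell types. If the lowest Dice scores belong to the shallowest samples, merge immune subtypes and pool neighboring spots. More sequencing is only worthwhile if saturation is low.

Please send us the annotation files, the images they were drawn on and the Dice score for each sample, so we can make these checks. Any rerun would most likely be computational only. If the disagreement remains unexplained, CD45 or CD3 staining on adjacent sections from two or three blocks would be the best independent test.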